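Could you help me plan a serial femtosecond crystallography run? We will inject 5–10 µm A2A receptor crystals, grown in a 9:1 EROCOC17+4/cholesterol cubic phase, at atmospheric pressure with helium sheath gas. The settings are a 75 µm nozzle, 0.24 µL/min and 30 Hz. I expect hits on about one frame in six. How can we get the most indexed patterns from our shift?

Most people would inject at 20 °C, but with your sample and settings that can forfeit nearly half the indexed patterns available at 4 °C. Cooling raises the hit rate enough to outweigh a drop in the share of hits that index. How much comes from the wider cold stream, and how much from its staying in the beam, is unsettled. Merged data improve much less, so budget for about a third more reflection measurements at unchanged resolution. Insulate the injector, leave the helium at room temperature and collect at 4 °C.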